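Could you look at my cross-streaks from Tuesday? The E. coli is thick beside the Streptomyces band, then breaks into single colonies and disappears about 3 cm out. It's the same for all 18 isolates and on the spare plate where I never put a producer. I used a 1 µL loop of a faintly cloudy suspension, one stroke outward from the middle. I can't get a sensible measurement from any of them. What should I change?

You're almost certainly running out of inoculum along the stroke. A 1 µL loop of thin suspension drops most of its cells at the start, and the same pattern on your spare plate shows that the Streptomyces aren't responsible.

- Suspend fresh overnight colonies in saline to 0.5 McFarland, an OD625 of about 0.08 to 0.13.
- Use a sterile cotton swab, pressed against the tube wall to remove excess, with a freshly loaded one for each streak.
- Draw it from the plate edge inward, stopping within 1 mm of the band, so you don't drag spores along.
- Use plates with a dry surface and let the streaks soak in before inverting.

Try this overnight on a blank plate before repeating all 18. You want solid, even growth from end to end. If it still tails off, spread 10 µL along the line with a couple of passes. If it's thin throughout, compare it on LB to see whether your screening agar supports it poorly.

Then measure from the band edge to where growth begins, and check the rest of the streak against the blank plate, since real inhibition occasionally appears only farther out. Tuesday's distant blanks match your spare plate, so don't score them as inhibition. Add a Bacillus streak next time, since Gram-positive hits are much more common.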